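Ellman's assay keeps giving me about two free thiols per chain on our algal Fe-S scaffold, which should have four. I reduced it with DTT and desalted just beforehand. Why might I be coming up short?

My best bet is that two cysteines are reoxidizing during or after desalting. Repeat the assay in 6 M guanidine at pH 8 to separate the first two possibilities.

- If it stays at two, suspect a disulfide. Reduce with 10 mM DTT for an hour, then desalt into degassed buffer with 1 mM EDTA, anaerobically if possible.
- If it rises to four, the thiols were buried or metal-bound. Include EDTA, since zinc is easily missed. Stray metal can survive DTT and may bridge two chains. To check, strip overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0, then reduce, desalt and compare thiols and size with untreated protein.
- If neither helps, you may be overestimating protein, as residual cluster or nucleic acid inflates A280. Cross-check by Bradford, and test your DTNB against fresh cysteine.

If you're still short, alkylate with iodoacetamide straight after denaturing reduction and get an intact mass. Each available cysteine adds 57 Da, regardless of protein concentration.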